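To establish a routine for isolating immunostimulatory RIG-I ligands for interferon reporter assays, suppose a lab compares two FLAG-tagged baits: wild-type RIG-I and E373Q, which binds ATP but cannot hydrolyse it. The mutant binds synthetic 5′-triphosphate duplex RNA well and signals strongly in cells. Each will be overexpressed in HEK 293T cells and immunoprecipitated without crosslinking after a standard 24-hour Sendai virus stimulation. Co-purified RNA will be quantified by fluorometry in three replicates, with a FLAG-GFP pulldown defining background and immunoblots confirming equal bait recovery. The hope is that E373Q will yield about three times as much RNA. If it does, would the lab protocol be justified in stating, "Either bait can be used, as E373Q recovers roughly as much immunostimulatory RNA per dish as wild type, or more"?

Your statement depends on what the RNA in each eluate is, so it helps to start with what the baits meet in the cell. Sendai virus supplies 5′-triphosphate duplex RNAs, but these sit among a vast excess of host RNA. RIG-I discriminates partly through ATP hydrolysis, which helps it release unsuitable duplexes. E373Q lacks that release mechanism, so it can be expected to stay on abundant structured host RNAs, including ribosomal RNA. Good binding to a synthetic ligand does not test this competition, and strong signalling could itself reflect engagement of host RNA.

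The supply of viral ligand may differ too. If the mutant signals before infection, it could induce an antiviral state and reduce Sendai replication. On the other hand, slower release might preserve more viral RNA through washes without crosslinking. The net recovery of viral ligand could therefore go either way.

Your controls do not settle this. FLAG-GFP accounts for RNA that sticks to the beads or tag, but not host RNA bound by RIG-I itself. The immunoblots establish equal protein recovery, and the replicates establish reproducibility. Fluorometry then counts host and viral RNA alike.

Finally, the purified RNA enters reporter cells, where the mutant is absent and normal RIG-I should largely ignore the host material. As an illustration, wild type might recover 10 ng containing 5 ng of active ligand, while E373Q recovers 30 ng containing only 1 ng. You would see exactly the hoped-for threefold gain while collecting a fifth as much of what you need.

So the statement would not be justified by that result. Keep wild type as the protocol's bait until you have compared the eluates in your interferon reporter assay, using a dilution series matched by fraction of a dish rather than by RNA mass. Include a phosphatase-treated aliquot to check that the activity depends on 5′ phosphates, as expected for Sendai-derived RIG-I ligands. Add the sentence only if E373Q delivers comparable or greater activity per dish.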